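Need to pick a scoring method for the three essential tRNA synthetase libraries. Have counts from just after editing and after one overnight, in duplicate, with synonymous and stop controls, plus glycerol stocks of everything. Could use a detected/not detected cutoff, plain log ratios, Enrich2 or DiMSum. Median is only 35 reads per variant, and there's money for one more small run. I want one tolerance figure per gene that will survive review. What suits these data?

I'd use DiMSum, but spend the run on longer growth, because one overnight is probably too early to compare genes. Defective variants can linger, probably on spare enzyme capacity, and disappear at different rates in each gene, so early scores inflate tolerance unevenly.

Regrow the post-editing stocks in duplicate, keeping OD600 at or below 0.5 and about 1,000 edited cells per variant at each transfer. Sequence at 0, 5 and 15 generations, plus 10 if affordable, and freeze a sample at 20. Plot the fraction of variants lost at matched depth, and score all three genes at a common point where every curve has flattened. Deeper sequencing of your existing samples is the better buy only if dropout has already levelled off in all three.

DiMSum's error model handles low counts and replicate scatter. Report each gene's mean missense fitness, scaled so that stops are 0 and synonymous variants are 1, after checking that those controls separate cleanly. A median of 35 reads is noisy for single variants but adequate when averaging hundreds. If stops were already depleted just after editing, use the donor library as your baseline, noting that editing efficiency then affects the scores.

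Filter on input counts only, starting at about 20 reads, since filtering on output discards the lethal variants. Exclude stops near the C terminus from the controls. Get 95% intervals by bootstrapping over positions, show both replicates, and check that the gene ranking holds at cutoffs of 10 and 30.

Plain log ratios with a 0.5 pseudocount make a good cross-check, or a fallback if DiMSum's fit is unstable. Enrich2 becomes useful once you have three or more time points. I'd avoid detected/not detected on your current counts, where it largely reflects starting abundance and incomplete dropout.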